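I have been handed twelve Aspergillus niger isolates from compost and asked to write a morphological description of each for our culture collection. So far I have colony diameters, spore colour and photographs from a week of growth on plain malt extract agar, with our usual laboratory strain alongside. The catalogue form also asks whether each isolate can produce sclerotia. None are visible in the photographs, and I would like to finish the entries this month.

I cannot enter "no" from these photographs. Even laboratory A. niger, which is normally bare, can make abundant sclerotia when given the detergent Triton X-100, and many wild isolates respond too. That box needs a fresh set of plates.

Per litre, I will use 30 g malt extract, 5 g mycological peptone, 15 g agar and 10 mL Triton X-100, giving 1% v/v. Our Aspergillus minimal and complete agars are no substitute, since induction fails on both. I will spread 25–100 conidia per 9 cm plate, incubate at 30°C under consistent lighting, and examine colony margins with the stereomicroscope on days 6 and 14. Each of three runs gets matching detergent-free plates and the laboratory strain as a positive control.

If an isolate stays bare, I will try 0, 0.05, 0.1, 0.5 and 1% Triton, and also oatmeal agar as the base. The evidence is qualitative and strains vary, so I cannot predict counts. Each entry will give sclerotia per well-separated colony, with and without detergent, and make no claim about fertility.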